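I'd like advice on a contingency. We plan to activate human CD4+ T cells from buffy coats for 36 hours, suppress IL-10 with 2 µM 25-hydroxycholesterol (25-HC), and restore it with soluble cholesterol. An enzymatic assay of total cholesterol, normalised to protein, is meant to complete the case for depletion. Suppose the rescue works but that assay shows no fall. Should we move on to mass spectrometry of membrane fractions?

Consider why you would still believe in depletion at that point. Your only evidence would be that supplying a substance overcame an inhibitor of its production. But an antidote works without the recipient ever having been deficient in it, and a supplement can act as an antidote if it interrupts the inhibition.

If cholesterol does that to 25-HC, you could search fraction after fraction for a deficit that needn't exist, while neglecting the pathway's intermediates. A depleted membrane pool is possible, but the rescue wouldn't establish one.

In fact, in cultures like yours, SREBP-2 target genes repressed by 25-HC come back on when soluble cholesterol is included. How this happens is unresolved, but it means the rescue may cancel the block.

Your next step should be qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, so freeze pellets from vehicle, 25-HC, cholesterol-only and combined cultures, and compare each with its own donor's vehicle. Continued repression in the rescued cells would suggest a bypass and make fractionation worth the effort. Recovery would leave supply, restarted synthesis and neutralisation of 25-HC all open. In that event, withhold the depletion claim and ask whether IL-10 needs pathway activity, using a range of atorvastatin doses around 5 µM, with and without 250 µM mevalonate.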